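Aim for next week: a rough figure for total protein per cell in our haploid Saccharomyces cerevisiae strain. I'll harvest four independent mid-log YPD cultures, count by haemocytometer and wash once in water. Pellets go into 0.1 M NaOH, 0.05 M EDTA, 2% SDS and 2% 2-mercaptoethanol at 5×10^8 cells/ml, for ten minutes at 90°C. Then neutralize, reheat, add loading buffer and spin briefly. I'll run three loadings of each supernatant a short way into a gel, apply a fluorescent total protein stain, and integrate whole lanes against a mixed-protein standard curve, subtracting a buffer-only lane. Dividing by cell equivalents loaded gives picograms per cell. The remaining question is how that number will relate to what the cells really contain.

Let's follow a cell out of the flask. It is growing on glucose, then spends some minutes in a pellet and in water. It senses starvation and the osmotic drop quickly, changing its phosphorylation patterns and cutting translation. But we are measuring bulk protein, which takes hours to change substantially through degradation, and the wall prevents bursting. A prompt wash should change the total by a few percent at most. We should count a sample taken at harvest, since cells left in YPD double in roughly 90 minutes.

Next the cell meets hot alkali, SDS, EDTA and reductant. Its membranes dissolve and its proteins, including proteases, unfold. Could those proteins stay trapped inside the wall? With SDS alone we might worry, but alkali and mercaptoethanol loosen the mannoprotein layer that limits permeability. The glucan shell can remain visible while its contents escape, and mid-log walls are relatively easy to permeabilise. We will lose some covalently attached wall proteins and stubborn aggregates in the spin, but these are a small share. To spoil a rough figure, something like a third would have to stay behind, which is unlikely after this treatment and reheating. Bead-beating one residual pellet would check that cheaply.

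Finally, we have to decide what counts as a cell. Many will carry buds, and counting these separately could shift the answer by tens of percent. We should state a convention, such as counting a mother with its attached bud as one. Ideally we count after washing, to allow for lost cells, and include the neutralisation and loading buffer volumes in our cell equivalents.

We should therefore get a fair estimate of the real protein content, probably slightly low, and roughly 4 to 6 pg per haploid cell. Counting and staining differences from the standard should leave a rough uncertainty of 20 to 30%, larger than the likely extraction loss. The plan suits its purpose.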